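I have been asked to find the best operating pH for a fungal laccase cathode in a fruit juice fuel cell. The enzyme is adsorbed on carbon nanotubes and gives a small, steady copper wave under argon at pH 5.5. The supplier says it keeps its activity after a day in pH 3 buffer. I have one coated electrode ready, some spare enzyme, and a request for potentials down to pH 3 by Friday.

The usual approach would be to carry one electrode through every buffer, but that assumes each acid step can be undone. The supplier tested dissolved enzyme. On carbon, the same acidity could inactivate it permanently, apparently by changing its structure while it stays attached, and spoil every later reading. I need the usable range for this laccase on these nanotubes.

I will finish the essential measurements at pH 5.5 first. Then I will coat a new electrode for each lower pH, descending by half units. Each gets a scan at 5.5, one at its test pH, and another back at 5.5. Recovery is the final baseline-subtracted peak area divided by the initial area. A control taken through identical swaps, all at 5.5, will show what handling costs. This comparison matters most, because my range ends where recovery drops clearly below the control's.

If a wave collapses, I should expect that it may never return. I will take no midpoint from the remnant and retire any film that fails to recover.

To locate the fault, I will record circular dichroism and visible spectra of dissolved enzyme at that pH. I will also repeat the voltammetry under a dialysis membrane to stop escape, and add salt to test for reversible electrostatics. Lasting loss with normal solution spectra would implicate the surface. Surface infrared can then separate absent enzyme from altered enzyme, though orientation also shifts bands, so I must read it beside the voltammetry.

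Below the limit, I could preincubate the laccase with an equimolar, surface-tolerant redox partner, trap both under the membrane, and scan near 2 mV/s, since fast scans can hide mediation. My controls would be each protein alone, a non-partner and a redox-inactive variant. The mediated peak's position would reflect kinetics and give me no midpoint.

The evidence for this failure is narrow and its mechanism unproven. My enzyme may be fine, and the return scans will tell me.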